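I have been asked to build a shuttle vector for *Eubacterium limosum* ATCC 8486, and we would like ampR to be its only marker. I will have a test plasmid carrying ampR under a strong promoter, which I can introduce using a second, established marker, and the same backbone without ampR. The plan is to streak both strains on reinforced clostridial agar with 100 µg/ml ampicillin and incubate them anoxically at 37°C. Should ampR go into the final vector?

That streak could make me throw away a good marker. In this species, ampR can fail to protect on ampicillin plates, yet under my conditions it allows selective growth on carbenicillin at about 15–25 µg/ml. I need both drugs in the first experiment.

The doses matter just as much. Carbenicillin at the customary 50–100 µg/ml would be too strong, and a threefold series running from 10 to 30 would step over the useful range. Here is what I will do.

1. I will pour a separate series for each drug at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml.
2. I will spot 5 µl of the ampR culture on one half of every plate and 5 µl of the culture lacking ampR on the other, then incubate as planned. Both must grow on the drug-free plates.
3. For each drug, I will note the lowest dose that completely stops the control and the highest at which the ampR strain grows. A usable dose has to satisfy both conditions.
4. I will match the densities of the ampR and empty-backbone cultures, dilute them and spread them at a dose within that range. Only the ampR strain should form colonies.
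5. I will plate a fresh transformation at that dose beside cells given no DNA, and check colonies for the plasmid by PCR.

For liquid cultures, ampicillin may serve at up to about 5 µg/ml. Before using it, I will make sure the chosen dose stops the control in our broth.

If neither drug separates the strains on agar, I will move to tet(M). I cannot just take any tetracycline gene from the freezer, since tet(M) protects this species on plates while tet(L) and tet(W), under the same promoter, do not.

I am keeping ampR in the design and planning its selection around 20–25 µg/ml carbenicillin.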